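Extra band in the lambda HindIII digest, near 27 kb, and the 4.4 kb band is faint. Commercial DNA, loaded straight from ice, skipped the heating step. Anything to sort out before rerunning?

Nothing is wrong with the DNA, so just heat it before rerunning. The 23.1 kb and 4.4 kb fragments carry lambda's cohesive ends, which anneal during cold storage to give a band of about 27.5 kb. That explains both the extra band and the faint one.

1. Mix an aliquot with loading dye, using about 0.5 µg per lane. Dilute in TE or another buffer if needed, since the DNA can denature when heated in plain water.
2. Heat it at 65 °C for 5 minutes, without going much hotter.
3. Put it straight on ice for a couple of minutes and load promptly, because the ends reanneal on standing.
4. Run it on 0.7 to 0.8% agarose at about 5 V/cm or less, with an unheated lane alongside if you want confirmation.

The extra band should vanish, and the 4.4 kb band should return to about two thirds the brightness of the 6.6 kb band. If a trace remains, check the block temperature and reheat a fresh aliquot for 10 minutes.

If you only needed approximate sizes, the gel you already have is usable, since the other bands run where they should. Just avoid using its 23.1 and 4.4 kb bands to estimate DNA amounts, because both have lost material to the joined fragment.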